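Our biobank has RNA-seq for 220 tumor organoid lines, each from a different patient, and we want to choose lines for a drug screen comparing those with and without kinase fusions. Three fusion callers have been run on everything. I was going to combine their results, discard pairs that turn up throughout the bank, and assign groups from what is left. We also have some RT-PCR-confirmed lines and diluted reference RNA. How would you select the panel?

Your groups depend most on how you count recurrence. If any report counts, one error-prone caller can make a true kinase fusion seem ubiquitous. You would discard it and might use its carriers as negative controls. Establish agreement before measuring frequency.

1. Build a table with one row per line, gene pair and caller. Harmonize gene symbols and match partners in either order, but preserve orientation, breakpoints and read counts.

2. Accept candidates supported by two callers in the same sample, checking that threshold against confirmed lines. Requiring all three lets any caller's miss eliminate a real fusion.

3. For each pair, divide the lines with such agreement by 220. Calculate a separate frequency for each caller as well.

4. Discard pairs whose agreed frequency exceeds 10%, raising that limit if your commonest driver comes near it. Where only one caller reports a pair frequently, discount its vote and examine the remaining support. Check which callers produce high frequencies, because two can share an error.

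5. Remove probable read-throughs between same-strand genes less than 200 kb apart, and require at least one caller to find four supporting reads.

6. Let established pathogenic pairs bypass steps 4 and 5 when two callers agree. Review their single-caller detections separately, however few the reads.

7. Examine intergenic breaks and internal tandem duplications outside the vote if your callers mostly cannot detect them.

8. Run the diluted reference and confirmed lines, excluding each line from its own frequency table. Repeat with step 6 disabled and record where true fusions disappear, which shows the risk to unfamiliar drivers. This matters because the thresholds have limited validation and the frequency rules are inferred.

Then choose positive lines whose fusions retain the kinase domain, and confirm them by RT-PCR. Match controls by tumor type, keeping lines with unresolved kinase calls out of that group.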